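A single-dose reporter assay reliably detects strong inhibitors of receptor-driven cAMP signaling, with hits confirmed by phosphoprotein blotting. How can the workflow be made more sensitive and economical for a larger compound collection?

The cheapest gain in sensitivity usually comes from lowering the agonist to between its EC50 and EC80, because saturating stimulation hides weaker inhibitors. Preincubate compounds for about 30 minutes and use the shortest stimulation that gives a good window, typically four to six hours for CRE luciferase.

To cut costs, move to 384-well plates with a single frozen batch of reporter cells, and test whether less detection reagent will do. Screen single wells at about 10 µM with matched DMSO at 0.5% or less. Pilot a few plates first, including a known weak inhibitor, and aim for a Z′ of at least 0.5.

Pick hits generously, at around three robust standard deviations from the plate median, and retest in triplicate. Remove artifacts with viability and constitutive luciferase counterscreens, then run concentration curves. Testing against forskolin helps separate compounds acting at the receptor from those acting downstream. Save blotting for the best one or two members of each chemical series. Set the blot's agonist dose from its own concentration curve, since the two readouts can have different signaling reserve, and a weak inhibitor may reduce one while sparing the other.

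If toxicity or transcriptional artifacts dominate, switch to a live-cell cAMP biosensor or HTRF assay, bearing in mind that these miss inhibitors acting below cAMP.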